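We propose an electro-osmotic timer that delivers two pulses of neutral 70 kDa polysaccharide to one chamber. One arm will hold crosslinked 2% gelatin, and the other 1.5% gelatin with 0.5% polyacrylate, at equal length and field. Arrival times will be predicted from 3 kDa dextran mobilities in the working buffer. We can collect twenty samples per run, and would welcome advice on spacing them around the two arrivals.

The spacing depends on predictions borrowed from a molecule of very different size. Passage through a polymer network is a property of the solute and the network together, so the borrowed times can be wrong by a different factor, even in a different direction, for each material.

Your fast pulse could arrive in about two thirds of the predicted time, and your slow pulse could take twice as long as predicted. Samples clustered at the expected times might miss both peaks, and a working timer would look like a failure.

The reason is that larger neutral tracers can be slower than small ones in crosslinked gelatin but faster when polyacrylate is present, probably owing to different pore structures. This isn't seen consistently across laboratories, so please measure it before adopting any correction.

Add a pilot with 3, 10 and 70 kDa dextrans, using three or more channels per gel. Correct for field-off spreading, and derive each field from that gel's resistance. Then recalculate each arm's arrival from its own 70 kDa mobility, and spread ten samples around each of those times.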